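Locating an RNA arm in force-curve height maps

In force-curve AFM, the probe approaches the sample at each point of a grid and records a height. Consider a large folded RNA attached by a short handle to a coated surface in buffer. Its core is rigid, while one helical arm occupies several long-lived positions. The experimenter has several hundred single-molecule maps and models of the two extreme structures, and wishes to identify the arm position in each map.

The rows of such a map are recorded at different times, and a tethered molecule changes pose between them. Comparing the whole map with motionless templates rewards whichever structure best covers the resulting uneven perimeter. The small arm can therefore be misplaced even when probe shape is known and tilt is constrained. The remedy is to learn from images containing the same distortion.

First, simulate molecular dynamics from several points between the extremes. Group thousands of snapshots into states, seeking RMSD under 2 Å within groups and over 3 Å between them.

Second, calculate clean maps at the experimental pixel size, varying position, plausible orientation, and probe geometry. For sharp probes, use radii of 1–3 nm and half-angles of 5–30°.

Third, and most importantly, recalculate each map row by row, independently perturbing the original pose for every row. Begin with Gaussian standard deviations of 0.9 nm in translation, 2.5° in tilt, and 5° in rotation, with respective caps of 1.2 nm, 5°, and 10°. Include white noise of 0–0.3 nm. These are high-speed AFM settings, so retune them to span the observed unevenness. Overestimating motion is safer than underestimating it.

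Fourth, train a vision transformer to classify and denoise at least a million min–max-scaled maps, which takes a few GPU-days:

Loss = 100 × mean squared error against the clean map + state cross-entropy.

Finally, zero the background of the measured maps, center, crop, scale, and classify them. Determine orientation afterward by fitting the selected state's central structure alone to the denoised map.

Performance on this instrument is not established. Evaluate distorted maps from withheld trajectories and combine states that are confused. On real maps, look for preserved shape, attention on the arm, sensible tilts, and independently supported populations. High state entropy, −Σp ln p, can reveal unsampled structures, although distortion through the arm can produce confident mistakes. Probe-induced deformation and switching during a map remain outside the model.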